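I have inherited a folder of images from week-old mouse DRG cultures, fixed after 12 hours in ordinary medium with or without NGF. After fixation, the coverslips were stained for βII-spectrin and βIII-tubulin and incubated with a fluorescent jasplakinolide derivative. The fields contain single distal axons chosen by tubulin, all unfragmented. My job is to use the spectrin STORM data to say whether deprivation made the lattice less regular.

Most people would start by autocorrelating the spectrin signal and comparing amplitudes, and that is my inclination too. Could anything make that misleading?

It can mislead when living axons receive 10 µM jasplakinolide. Most regions then stay periodic while some lose spectrin, so order and coverage need separate scores. There is a jasplakinolide derivative in this protocol, but it went on after fixation as an actin stain. The spectrin was already fixed in place, and no living axon met a stabilizer. The only treatment was 12 hours without NGF, which disorders spectrin while leaving its coverage unchanged. The ordinary comparison will therefore answer the question.

I will bin localizations every 10 nm along each axon, autocorrelate consecutive 1,900 nm pieces, and average the curves within that axon. Its score will be the peak near 190 nm minus the trough near 95 nm. The fields are already distal, so I can use them as supplied. If the deprived axons score lower, I will report that their lattice has become less regular.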